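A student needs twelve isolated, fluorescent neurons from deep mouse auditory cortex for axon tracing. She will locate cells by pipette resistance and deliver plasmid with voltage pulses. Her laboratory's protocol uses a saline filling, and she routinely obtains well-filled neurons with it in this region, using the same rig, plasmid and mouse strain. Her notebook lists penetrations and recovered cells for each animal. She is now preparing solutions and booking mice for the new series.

She should keep her established saline protocol and plan from her own yields.

**Question 1. When would a different filling be advisable?**

Someone setting up blind plasmid electroporation in mouse brain should start with potassium gluconate internal solution. Saline can allow normal cell detection while producing no labelling, so good contacts alone cannot validate it. The evidence for this preference is narrow, and the mechanism remains untested.

**Question 2. Which fact settles her choice?**

She already recovers well-filled neurons with saline in this very preparation. That demonstrates expression, the outcome that matters, and shows that the failure is absent here. Switching would mean revalidating a procedure that works.

**Question 3. How should she run the series?**

She should divide twelve by her usual number of traceable neurons per mouse and round up to obtain the number of animals. She can then use her normal search and pulse settings, log each site, and match recovered cells to those positions. Inspecting the first brains will show whether her usual yield is holding.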